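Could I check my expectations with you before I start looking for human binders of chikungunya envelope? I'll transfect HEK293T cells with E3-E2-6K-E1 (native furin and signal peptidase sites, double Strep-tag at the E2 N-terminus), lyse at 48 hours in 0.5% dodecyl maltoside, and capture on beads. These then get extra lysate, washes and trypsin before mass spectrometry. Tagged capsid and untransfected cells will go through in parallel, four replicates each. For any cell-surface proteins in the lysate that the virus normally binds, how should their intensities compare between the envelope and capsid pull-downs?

Expressing the whole E3-E2-6K-E1 stretch with its native cleavage sites lets E2 pair with E1 and mature much as it does in infection, and dodecyl maltoside is mild enough to keep that pair together. So the beads should carry a reasonable version of the surface a receptor sees.

I did pause over the tag, since E2 does much of the receptor binding. To spoil the experiment, it would have to prevent folding or cover the binding surface. But a double Strep-tag is only about thirty flexible residues, and it sits where the larger E3 is attached while the precursor folds. Alphaviruses can carry a whole fluorescent protein at that position and still enter cells, so I'd keep the construct as it is.

Then there's the comparison. Capsid shares the tag, beads and lysate, so proteins that stick to those should be similar in both. It normally lives in the cytoplasm and inside the virion, and has no reason to recognise the envelope's surface partners. The extra lysate gives those partners another chance to bind, and four replicates let you pick out consistent differences.

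Surface proteins that the virus normally binds should therefore have clearly higher intensities in the envelope pull-downs. With capsid, they should be near the untransfected background or undetected.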